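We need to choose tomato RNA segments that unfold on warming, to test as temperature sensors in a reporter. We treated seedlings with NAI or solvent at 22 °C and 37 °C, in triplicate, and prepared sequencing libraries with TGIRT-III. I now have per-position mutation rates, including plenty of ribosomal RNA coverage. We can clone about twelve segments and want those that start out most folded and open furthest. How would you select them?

Your signal arises when NAI modifies a flexible nucleotide and TGIRT-III records the adduct as a mutation. With this combination, adenine can respond least, despite being strong in other SHAPE protocols. Whether modification or detection is responsible remains unsettled. Normalizing all bases together could fill your shortlist with adenine-rich segments that were never folded.

Provisionally expect adenine to be weakest, and leave the other bases unranked.

1. Retain positions covered by at least 1,000 reads in both treated and solvent libraries. For each temperature, calculate the increase as treated rate minus solvent rate.

2. Before scaling anything, plot cumulative distributions of treated and solvent rates for each base and temperature. Divide adenine's mean increase by that of the other bases, and check agreement among your triplicates.

3. Compare the bases at accessible, unpaired sites in the known ribosomal RNA structure. If adenine lags even there, suspect the assay rather than pairing.

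4. Check whether paired and unpaired ribosomal adenines remain distinguishable. If so, consider normalizing each base separately. If not, omit adenine constraints when folding candidates, since rescaling would magnify noise. Accept a correction only if it improves agreement with the known structure.

5. Judge initial folding in 50-nucleotide windows. To locate opening, calculate log2(reactivity at 37 °C / reactivity at 22 °C) at matched positions with positive values, and smooth over 10 nucleotides. Repeat the comparisons between segments with adenines excluded, because averaging leaves composition bias intact.

Clone segments that still appear folded at 22 °C and reproducibly more open at 37 °C without their adenines.

The expected deficit comes from one protocol, using first-strand buffer with betaine, and has no established general size. The calibration and corrections are untested precautions, so let your ribosomal RNA results decide which to use.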